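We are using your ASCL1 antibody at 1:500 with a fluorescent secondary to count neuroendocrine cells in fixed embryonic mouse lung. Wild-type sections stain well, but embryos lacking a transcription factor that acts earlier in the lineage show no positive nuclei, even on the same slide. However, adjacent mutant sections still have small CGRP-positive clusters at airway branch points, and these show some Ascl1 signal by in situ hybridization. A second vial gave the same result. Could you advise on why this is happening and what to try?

The likeliest explanation is that your mutants still make some neuroendocrine cells, but losing the upstream factor has lowered their ASCL1 protein below the detection limit of this stain. Good wild-type staining on the same slide and the same result with a second vial argue against an antibody fault, but only show that the stain detects normal levels. We suggest the following, in order:

1. Co-stain for ASCL1 and CGRP, using primaries from different species. Small clusters can be missed between adjacent sections, and this identifies exactly which nuclei to examine.
2. Increase sensitivity. Try 1:100 and 1:250 overnight at 4°C with a far-red secondary, adding citrate pH 6 retrieval if you don't already use it. On spare sections, with and without citrate, you could also try acetone at −20°C for 10 minutes, then 10 minutes of air-drying before blocking. This can reveal a weak nuclear antigen, but may not suit ASCL1. Choose whatever works best in the mutant clusters and apply it to both genotypes.
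3. If those nuclei remain blank, use tyramide amplification, retitrating the primary and including wild-type and no-primary controls. Faint nuclear signal confined to the clusters would support reduced expression.
4. Examine an earlier stage, around E13.5 to E14.5. The cells may have expressed ASCL1 and then lost it as they differentiated, and detectable RNA does not guarantee protein.

For your counts, use an independent marker such as CGRP or synaptophysin in both genotypes, since ASCL1 alone would undercount the mutant cells. Report cluster number and size separately from ASCL1 intensity, measured without amplification and with identical processing and settings. If amplification also shows nothing, describe the protein as undetectable rather than absent.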